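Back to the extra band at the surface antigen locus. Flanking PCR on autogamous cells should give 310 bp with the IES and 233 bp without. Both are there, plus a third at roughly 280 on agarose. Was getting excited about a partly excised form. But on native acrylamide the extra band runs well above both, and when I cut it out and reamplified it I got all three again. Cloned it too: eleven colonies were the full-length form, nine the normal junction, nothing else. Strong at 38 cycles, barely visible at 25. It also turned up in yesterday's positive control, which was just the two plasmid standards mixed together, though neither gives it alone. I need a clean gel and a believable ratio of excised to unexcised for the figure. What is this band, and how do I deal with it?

It is almost certainly a heteroduplex, with one 310 strand paired to one 233 strand and the 77 bases of IES looped out. The plasmid mixture settles it, since the band needs both templates and no biology. The loop slows migration, especially in acrylamide, and the two strands explain your reamplification and clones. It accumulates in late cycles, when products reanneal with each other instead of being copied.

For a clean gel, I would try these in order:

- Stay in exponential phase. Run 20, 22, 24 and 26 cycles with about 0.5 µM of each primer, take the lowest usable number, and load more if the bands are faint.
- If the band persists, dilute the product tenfold into fresh mix and run three more cycles, which converts heteroduplexes to homoduplexes. Simply heating and cooling will make them again.
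- Fall back on a 5 to 6% urea acrylamide gel, run hot, where strands separate by length.

A clean gel does not guarantee a correct ratio, because the shorter product tends to amplify better. Linearize and quantify your plasmids, mix them at 1:9, 1:3, 1:1, 3:1 and 9:1, and amplify them alongside the samples at similar copy numbers. Use unsaturated images, divide each intensity by fragment length, and read the samples off that curve, with three independent cultures. Avoid quantifying lanes with a visible heteroduplex, since it removes equal amounts of both forms and exaggerates their imbalance.

If the ratio carries the main claim, or either form is below about 10%, use digital PCR or qPCR with one assay across the excision junction and another across an IES boundary. Check each against the opposite plasmid for specificity.

Bear in mind that autogamous cells still contain old macronuclear fragments, which contribute excised copies if the parent excised normally. Label the result as a ratio in total DNA, or enrich for developing macronuclei if you want to claim excision efficiency.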